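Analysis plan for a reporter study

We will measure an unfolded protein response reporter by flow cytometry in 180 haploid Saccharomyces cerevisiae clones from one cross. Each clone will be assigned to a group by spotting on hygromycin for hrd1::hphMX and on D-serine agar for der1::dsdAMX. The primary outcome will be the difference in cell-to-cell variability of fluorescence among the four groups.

Group assignments will be audited first, since misplaced clones distort comparisons. Limited evidence from another locus puts dsdAMX plate errors around 10% or higher, above those of antibiotic markers. Parental spots and balanced segregation will not count as validation.

Both DER1 alleles will be assayed by PCR in the parents and in 20 positive and 20 negative clones spanning both hygromycin classes. Complete agreement, bounding errors near 7.5% at 95% confidence, will be accepted. Any confirmed discordance will trigger a medium review and typing of all 180 clones, after which groups will be compared by molecular genotype.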